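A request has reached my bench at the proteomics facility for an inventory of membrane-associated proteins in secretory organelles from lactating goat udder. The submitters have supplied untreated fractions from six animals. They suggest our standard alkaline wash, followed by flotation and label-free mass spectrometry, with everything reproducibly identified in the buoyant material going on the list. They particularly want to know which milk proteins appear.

The spectrometer cannot tell bound protein from leftover cargo, so extraction will decide this list. In organelles full of casein, pH 11.2 carbonate fails to remove all the luminal protein, even with help from saponin, DTT and 1 M KCl. Part of the remainder rises with the membranes. It is a minor amount, but I could identify it in every animal and still be wrong about its attachment.

What I need is permeabilisation under conditions that take casein micelles apart. Working at 4°C with protease inhibitors, I will dilute 100 µg of each sample five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. I must resist adding more Tween, as 1% strips some membrane-associated αs1-casein.

After 30 minutes, I will centrifuge at 110,000 g for an hour and set the supernatant aside. The pellet gets a 15-minute wash in 10 mM HEPES pH 7.4 and another spin. I will take it up in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA, then add 1.5 ml of 80% sucrose in that buffer. Over this go 2 ml of 40% and 0.5 ml of 10% sucrose. Following 15 hours at 35,000 g, I will draw 1 ml fractions from above, expecting membranes in the first three.

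The case for this buffer comes from qualitative rat blots, so goat needs its own validation. After detergent removal and digestion, I will measure the supernatant, all fractions and the pellet, along with an unpermeabilised control. Calnexin peptides should peak in the buoyant fractions, and essentially all the protein disulfide isomerase signal should shift to the supernatant. Only then will I list floating caseins. My report will explain that listed proteins may bind through a partner and that weak binders may have been lost.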